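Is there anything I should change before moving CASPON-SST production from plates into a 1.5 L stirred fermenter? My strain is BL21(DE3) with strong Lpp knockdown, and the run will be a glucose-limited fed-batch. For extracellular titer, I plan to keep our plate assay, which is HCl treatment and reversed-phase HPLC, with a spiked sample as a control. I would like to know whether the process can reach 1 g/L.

Change the assay. In fermenters with strong knockdown, yours often misses nearly all the released peptide, although it works in plates and spikes give clear peaks.

Spin down the cells and heat unacidified, unfiltered supernatant in SDS sample buffer. Run dilutions on a Tricine gel beside purified standards and a same-age uninduced knockdown control for host bands. Stain with Coomassie and quantify the intact band within the linear range. Divide micrograms by microliters of original supernatant for g/L. Judge your target by that number until HPLC matches it on real fermenter samples.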